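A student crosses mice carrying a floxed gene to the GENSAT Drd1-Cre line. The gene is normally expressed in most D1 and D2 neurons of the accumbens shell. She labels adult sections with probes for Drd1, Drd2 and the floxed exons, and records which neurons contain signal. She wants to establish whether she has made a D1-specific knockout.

**1. Can the D2 neurons in her mutants show what normal expression looks like?**

They cannot, because this driver may deplete the transcript in most of them. Early Cre expression would leave a permanent deletion, although indirect downregulation could also explain such loss. How widely this applies across genes is unknown, so she must compare her mutants' D2 neurons with those of Cre-negative mice processed alongside them.

**2. Does a dot prove that a neuron escaped deletion?**

It does not. With permissive scoring, around one cell in five can appear positive even in a germline null. She should include null tissue, choose thresholds from both reference genotypes, and score blind. She should also check whether the probe overlaps retained exons and look for shortened transcripts by RT-PCR across the deletion.

**3. Which calculation answers her question?**

For each neuron type, she takes the positive fractions and calculates (conditional − null) / (Cre-negative − null). Values near 0 for D1 and 1 for D2 support specificity. Low values for both mean that any phenotype could involve either population or the two together.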